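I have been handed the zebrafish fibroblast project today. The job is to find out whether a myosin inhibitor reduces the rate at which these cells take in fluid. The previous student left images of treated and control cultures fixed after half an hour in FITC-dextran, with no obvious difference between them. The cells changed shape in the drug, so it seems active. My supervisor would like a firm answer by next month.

The natural first move is to add replicates at half an hour, but that would only sharpen my estimate of net accumulation. Some cells lose over a third of their internalized fluid in five minutes. If this inhibitor slows exit as well as entry, as latrunculin does in fly cells, the two effects could cancel.

I need a 1-minute pulse at 1–2 mg/mL, with each dish timed separately. If the images are faint, I will improve detection and leave the timing alone. I will add 3-, 5- and 10-minute pulses at equal total drug exposure and plot the treated-to-control ratio.

I also need exit measured by itself. I will load untreated cells for two hours, wash, and chase in inhibitor or vehicle, sampling closely over the first five minutes. After fixation, 30 mM ammonium chloride will stop acid quenching of FITC from looking like loss.

I cannot assume fly timing applies to fish cells, so I will check that early control uptake is linear. An initial deficit that fades, together with slower exit, would mean that both are inhibited.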